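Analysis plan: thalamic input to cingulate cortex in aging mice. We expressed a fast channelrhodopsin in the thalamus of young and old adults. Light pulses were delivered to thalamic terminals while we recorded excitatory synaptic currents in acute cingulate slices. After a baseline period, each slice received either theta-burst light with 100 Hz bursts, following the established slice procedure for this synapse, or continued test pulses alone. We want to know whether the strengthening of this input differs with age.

We will use the standard potentiation analysis. A preliminary screen of induction protocols is needed when a slice recipe is carried into awake animals, where it works in some preparations and does almost nothing in others. In the awake mouse orbitofrontal projection to dorsomedial striatum, for example, limited evidence suggests that theta-burst and 5 Hz leave responses near control levels, while minutes of 60 Hz depress them.

Our recordings come from slices, at the synapse and under the conditions for which the procedure was established. No transfer is being assumed, so we can proceed directly.

1. We will exclude cells with unstable baselines or access resistance, blind to age.
2. We will express each minute's response as 100 × amplitude / mean baseline amplitude.
3. We will average the final ten minutes across cells within each mouse and condition.
4. We will subtract the test-pulse control value from the theta-burst value and compare this difference between ages, with a 95% confidence interval.

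Because outcomes vary between laboratories, the young group's comparison with its controls will also confirm that induction worked in our hands.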